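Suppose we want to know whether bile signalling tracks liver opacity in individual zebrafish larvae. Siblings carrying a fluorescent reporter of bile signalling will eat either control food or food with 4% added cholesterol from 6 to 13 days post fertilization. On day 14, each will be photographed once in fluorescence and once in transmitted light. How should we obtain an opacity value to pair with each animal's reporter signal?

The detail that matters is the choice of day 14. At that point, between about a quarter and a third of cholesterol-fed larvae have clear livers, whether they have just eaten or have gone 24 hours without food. On day 15, after a 48-hour fast, almost all have dark livers. The schedule can be derived from these facts.

Let a be the clear fraction on day 14, and b the clear fraction after the longer fast. The share of larvae that would be called clear on the first day and dark on the second is at least a − b. Since b is near zero, that share is nearly all of a. Most of the apparently unaffected animals on day 14 would therefore change class by the next day, and a correlation built on them could mistake a passing appearance for a lasting difference between individuals.

Next, ask whether withholding food darkens any liver regardless of diet. It does not, because equally fasted controls remain clear. Waiting thus widens the gap between diets from about 1 − a to nearly 1. This holds whether the gain comes from fasting, as seems likely, or from being a day older.

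The procedure follows.

1. Prepare both foods identically apart from the 4% cholesterol by weight, and feed twice daily from day 6 through day 13.
2. Withhold food from both groups for 48 hours after the final meal.
3. On day 15, take both images in one session, since bile signalling itself responds to feeding. Hold exposure and white balance constant.
4. With diet and reporter signal concealed, calculate R = mean liver gray value / mean adjacent muscle gray value. Lower R means a darker liver.
5. Plot reporter signal against R within each diet.

For this experiment, we move both photographs to day 15 and report the relationship in larvae fasted for two days.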